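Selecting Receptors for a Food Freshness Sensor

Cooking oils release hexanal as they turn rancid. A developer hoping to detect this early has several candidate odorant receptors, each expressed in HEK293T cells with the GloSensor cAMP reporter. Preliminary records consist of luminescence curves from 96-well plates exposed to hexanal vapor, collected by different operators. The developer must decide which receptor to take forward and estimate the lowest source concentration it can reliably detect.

The customary way to pursue a low detection limit is to minimize the liquid between vapor and cells, but this wrongly assumes that the culture performs just as well with less medium. A well containing 20 µL yields on the order of one third of the response of a well containing 50 µL. Evaporation, osmotic stress and a reduced substrate supply are plausible, unconfirmed causes. Uniformly shallow wells can therefore make a usable sensor seem insensitive, while volumes that vary between operators can promote the wrong receptor. Preliminary curves obtained at unequal or unknown volumes should be measured again.

1. **Load the reporter.** Allow two hours at 37 °C in CO2-independent medium supplemented with 4% GloSensor reagent.
2. **Standardize the liquid.** Every candidate and control receives 50 µL, giving a layer roughly 1.6 mm deep.
3. **Equilibrate.** Suspend a 7 mm cotton ball over each culture and hold the plate in the reader for 20 minutes.
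4. **Stimulate.** Deliver 150 µL of aqueous hexanal to the cotton, beginning with 100 µM. Collect readings every five seconds for 60 minutes.
5. **Check for leaks.** Cotton dosed with nonvolatile forskolin should produce no response.
6. **Verify the volume.** Examine 10 µL increments, extending beyond 50 µL where the cotton stays clear. Calculate D(t,V) = stimulated signal − unstimulated signal at the same time and volume, then 100 × D(t,V)/peak D(50 µL). Compare maxima from at least three independent experiments, and examine baselines, because faint wells inflate ratios.
7. **Locate any loss.** Dose parallel cultures directly with forskolin at a fixed final concentration. A decline at small volumes implicates the cells or reporter.
8. **Rank the candidates.** At one shared volume, dilute the hexanal serially and find the lowest concentration whose response consistently exceeds blank variation.

Step 6 is needed because the recommended volume has a slender evidence base and is not a proven optimum. A finished device that uses humidification, very short sampling or a different reporter requires a fresh volume calibration.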